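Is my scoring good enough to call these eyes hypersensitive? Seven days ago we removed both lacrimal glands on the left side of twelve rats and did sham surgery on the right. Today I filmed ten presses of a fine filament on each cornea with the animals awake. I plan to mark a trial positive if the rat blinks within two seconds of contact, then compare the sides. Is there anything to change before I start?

Yes, replace the two-second window, because it mixes blinks during pressure with blinks after withdrawal. A week after excision, an eye can respond less than sham while pressed yet blink so often on release that the total suggests hypersensitivity.

Find the frames where the tip lands and leaves. A closure beginning between them is a pressure blink, even if it knocks the filament away. A new closure just after departure is a release blink. Half a second is an untested starting window, so settle it on blinded pilot clips.

Label each trial pressure only, release only, both or neither. Your sensitivity score is 100 × (pressure only + both) / valid trials. Also report the release-only percentage and the sum of the two. Check equally long untouched stretches, since dry eyes blink more anyway.

If sensitivity falls while the sum rises, write "reduced pressure responses with increased release blinking." Evidence for this reversal is limited, so let your own videos show whether it occurs. The cause of release blinks is unknown, so avoid calling them pain or artifact.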